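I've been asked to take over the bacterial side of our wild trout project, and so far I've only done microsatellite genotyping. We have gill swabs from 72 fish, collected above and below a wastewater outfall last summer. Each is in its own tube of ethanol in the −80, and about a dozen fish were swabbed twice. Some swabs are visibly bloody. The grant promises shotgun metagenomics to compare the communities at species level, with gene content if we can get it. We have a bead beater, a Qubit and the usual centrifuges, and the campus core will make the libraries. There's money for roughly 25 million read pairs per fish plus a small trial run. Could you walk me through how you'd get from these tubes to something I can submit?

I'd extract the duplicate swabs first and use the trial run to measure how much of the DNA is trout, with and without host depletion. Gill swabs can give well over 90% host reads, especially bloody ones, because fish red cells are nucleated. At 99% host, your 25 million pairs leave 250,000, enough to profile abundant species but not gene content. Depletion lyses host cells and digests their DNA before the bacteria are opened. It can work on milk frozen in ethanol, but gill swabs need testing, since some bacteria may be lost.

Score every swab for blood, and choose trial pairs spanning both sites and the range of staining. Vortex each tube, lift out the swab, spin the ethanol at about 15,000 g for 10 minutes, and discard the liquid. For one of each pair, briefly air-dry the swab and pellet, then extract them together with DNeasy PowerSoil Pro or ZymoBIOMICS, using the kit's settings for your bead beater. Elute in 50 µL. For the other, remove the ethanol thoroughly, vortex swab and pellet in 200 µL of PBS, and take the suspension through HostZERO, depleting before bead beating. Include a blank swab per kit and batch, the collection ethanol if any remains, and a mock community. Work away from your microsatellite PCR products.

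Measure with the Qubit high-sensitivity assay, remembering that a high yield may be mostly fish and depleted yields will be low. Ask the core for its minimum input, often 1 to 10 ng, and request 2 × 150 reads with unique dual indexes, including the blanks. One to two million pairs per trial sample is enough. Remove reads mapping to your trout's genome with Bowtie2, classify the rest with Kraken2 and Bracken, and compare with the blanks, since reagent DNA can mimic gains in groups such as Pseudomonadaceae. Expect some river bacteria to lack species names.

Choose depletion if it clearly raises bacterial reads without badly distorting the paired profiles. If the trial projects about a million bacterial pairs per fish, proceed with species profiling. Gene content needs several million. Extract the rest by one method with sites mixed across batches, and submit frozen DNA, keeping an aliquot.

If both methods fall well short, test methylation-based depletion, which works on extracted DNA, though gains in fish vary. Otherwise, discuss full-length 16S for all fish with your funder, plus deeper shotgun sequencing of the least host-heavy swabs from each site.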